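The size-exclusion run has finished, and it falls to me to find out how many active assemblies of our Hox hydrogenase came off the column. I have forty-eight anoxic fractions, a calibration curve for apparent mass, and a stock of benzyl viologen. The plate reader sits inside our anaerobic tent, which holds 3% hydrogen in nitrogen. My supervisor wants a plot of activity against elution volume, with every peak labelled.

Anyone's first move would be to read an open plate in the tent. However, those wells would get about a thirtieth of the hydrogen available from pure gas, so an entire peak could read as baseline. Instead, I will seal each fraction in a vial with anoxic 1 mM benzyl viologen, flush with 100% H2 at our vented manifold, and follow the colour under that gas. Those readings will define my peaks. I am extrapolating from gel staining of one enzyme, so matched vials under tent gas will tell me whether any peaks depend on high hydrogen.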